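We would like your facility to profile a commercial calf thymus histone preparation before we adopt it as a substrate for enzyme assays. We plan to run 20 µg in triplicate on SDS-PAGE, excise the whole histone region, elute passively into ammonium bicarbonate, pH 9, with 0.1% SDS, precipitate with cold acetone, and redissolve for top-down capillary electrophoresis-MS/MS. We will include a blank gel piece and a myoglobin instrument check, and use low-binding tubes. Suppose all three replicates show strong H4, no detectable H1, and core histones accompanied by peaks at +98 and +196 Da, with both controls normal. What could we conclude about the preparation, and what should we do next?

Twenty micrograms of histone is only one or two nanomoles, whereas the precipitation surrounds it with roughly 10 M acetone after elution at pH 9. Base promotes acetone condensation to mesityl oxide, which can add 98.07 Da to protein nucleophiles. Conversion of just one part in ten thousand would give about a millimolar reagent, far exceeding the protein. One and two additions would explain +98 and +196. Noncovalent sulfuric or phosphoric acid adducts, at about 97.97 Da each, are also plausible on such basic proteins. Ordinary phosphorylation adds 80 Da and does not fit.

H1 could make up a few micrograms of the load if present in its usual proportion, far more than the instrument needs. Its absence therefore suggests either real depletion or severe loss. It migrates well above the core histones, but excising the whole region should cover that. Passive elution, however, favors small proteins, and H1 is about twice the mass of H4. Its unusual lysine-rich composition may also change its precipitation, redissolution and adsorption to the capillary. Strong H4 says little about those recoveries.

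The controls cannot settle either question. The blank gel has no protein to modify or lose, and the myoglobin instrument check bypasses the preparation steps. Low-binding tubes address only one route of loss, and triplicates reproduce systematic artifacts. We could conclude that H4 and the other identified core histones are present, but not that the product lacks H1, is enriched in H4 or carries these modifications.

Next, we should analyze an aliquot of the original material by top-down MS after reversed-phase desalting, without gel or acetone, and inspect a stained lane of untreated stock alongside an H1 standard. If the adducts vanish and H1 appears, the discrepancies arose from handling or removable salts, and the direct profile should guide adoption. If the shifts persist or H1 is missing from both, take that up with the supplier before using the lot.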